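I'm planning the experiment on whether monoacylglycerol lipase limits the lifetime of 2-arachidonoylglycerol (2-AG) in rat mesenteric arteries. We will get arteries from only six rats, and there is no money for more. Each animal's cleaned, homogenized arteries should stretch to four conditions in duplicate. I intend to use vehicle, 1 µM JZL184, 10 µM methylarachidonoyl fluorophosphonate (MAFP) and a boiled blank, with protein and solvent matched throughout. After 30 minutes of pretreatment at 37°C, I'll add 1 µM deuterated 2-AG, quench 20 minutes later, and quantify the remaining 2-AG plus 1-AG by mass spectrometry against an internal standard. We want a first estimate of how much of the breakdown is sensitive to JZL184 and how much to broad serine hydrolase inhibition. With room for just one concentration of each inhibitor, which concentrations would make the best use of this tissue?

The two inhibitors need different reasoning, because MAFP is meant to block every susceptible hydrolase, while JZL184 has to pick out one. At 10 µM for 30 minutes, MAFP should inactivate monoacylglycerol lipase along with FAAH, ABHD6 and ABHD12, so I see no reason to change it.

Your substrate won't stay a single compound, since some 2-AG will rearrange to 1-AG at 37°C. Measuring both prevents that from looking like breakdown, although your estimate will describe hydrolysis of the two isomers together. The deuterium label excludes 2-AG released by the tissue, and the boiled blank should account for most adsorption and chemical loss. Fat around the vessels could contribute plenty of lipase, but cleaning the arteries largely deals with that.

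The harder issue is which enzymes are still working after JZL184. It is roughly tenfold less potent against the rat lipase than against the mouse or human enzyme, and it partitions into membranes. I would expect 1 µM to inactivate most of your lipase, but any that escapes will be blocked by MAFP and credited to other hydrolases. Going to 10 µM risks the opposite mistake by drawing in more FAAH. Carboxylesterases can be inhibited even at the lower dose, so your wording, sensitive to JZL184, is the right one at any concentration.

A little remaining lipase matters most if the homogenate is very active. If vehicle tubes exhaust the substrate in the first few minutes, even a tenth of the original activity could remove much of it by 20 minutes, making strong inhibition look weak.

I would use 3 µM JZL184 and 10 µM MAFP. I am confident about MAFP and only moderately sure about JZL184, so take two precautions that need no extra animals. First, titrate JZL184 in brain homogenate from the first rat, matching protein and pretreatment, and adjust the dose if 3 µM falls short of the initial plateau. Brain won't reproduce arterial conditions exactly, but it should expose a clearly inadequate dose. Second, use a sliver of that rat's arterial homogenate to choose a protein concentration that leaves at least half the substrate in vehicle tubes at 20 minutes.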